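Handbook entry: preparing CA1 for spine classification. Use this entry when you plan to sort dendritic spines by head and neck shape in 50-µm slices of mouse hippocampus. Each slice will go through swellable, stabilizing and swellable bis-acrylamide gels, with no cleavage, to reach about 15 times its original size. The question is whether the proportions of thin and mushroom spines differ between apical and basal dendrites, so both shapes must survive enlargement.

Quenching between castings gives better expansion fidelity in mouse brain. We prescribe it on the strength of bench practice, without a numerical comparison.

1. Denature the slice in gel one and expand it about fourfold in water.
2. Incubate it in 0.2% ammonium persulfate and 0.2% TEMED in ultrapure water for 2.5 hours at 37 °C, shaking gently. This is the essential step. Water alone cannot remove the gel's unreacted, bound vinyl groups, and consuming them is one possible reason the treatment helps. Omit monomer, since no new gel should form yet.
3. Wash in water for 30 minutes at 37 °C, then again at room temperature, to clear the initiator.
4. Soak in stabilizing monomer, cast and wash. If a soak sets early in a well used for quenching, carried-over initiator is the likely cause, so try a fresh well first.
5. Repeat steps 2 and 3, allowing about 3.5 hours again, because the stabilizing gel also carries leftover vinyl groups.
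6. Cast the final gel, expand it in water and image the spines.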